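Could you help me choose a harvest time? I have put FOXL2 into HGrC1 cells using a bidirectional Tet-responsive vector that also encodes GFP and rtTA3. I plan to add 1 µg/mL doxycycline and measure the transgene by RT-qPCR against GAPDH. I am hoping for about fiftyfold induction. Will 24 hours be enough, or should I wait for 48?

Your transcript will come from two activators in turn. HGrC1 retains tTA from its Tet-Off immortalization, which drives your promoter without doxycycline. The drug releases tTA and engages rtTA3. Expect abundant FOXL2 from the outset and probably little gain at either time.

That flatness is inferred, so sample treated and untreated wells at 0, 24 and 48 hours. Inspect baseline GFP and ΔCt (transgene Ct minus GAPDH Ct) before normalizing. If expression is already high, treat the vector as constitutive, or use a cumate switch for timed onset.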